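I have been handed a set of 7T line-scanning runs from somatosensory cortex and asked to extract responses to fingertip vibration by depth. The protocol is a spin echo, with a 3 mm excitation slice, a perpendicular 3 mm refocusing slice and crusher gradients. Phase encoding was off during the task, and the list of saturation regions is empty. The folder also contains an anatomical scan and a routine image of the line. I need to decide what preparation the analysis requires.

My first question is what sets the width, since anything contributing across the line ends up in my depth bins. If it had been the space between two thick vendor saturation slabs, I would distrust the console value. Their broad transitions can leave a much wider line, and I would want profiles measured from a positive gap downward, with overlap tried only while the centre kept enough signal.

These runs use no slabs, however. The echo comes from the intersection of two thin selected slices, and the crushers suppress signal that has not followed that pathway. There is no head-sized band whose soft edge defines the line, so a gap series would have nothing to adjust, and custom saturation pulses are unnecessary.

I will process the data normally. I will overlay the line image on the anatomy to confirm placement, check for motion, mark the pial and white matter boundaries, and average the trials within each depth bin. In the methods, I will give the cross-section as nominally 3 by 3 mm, as set by the two slices.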